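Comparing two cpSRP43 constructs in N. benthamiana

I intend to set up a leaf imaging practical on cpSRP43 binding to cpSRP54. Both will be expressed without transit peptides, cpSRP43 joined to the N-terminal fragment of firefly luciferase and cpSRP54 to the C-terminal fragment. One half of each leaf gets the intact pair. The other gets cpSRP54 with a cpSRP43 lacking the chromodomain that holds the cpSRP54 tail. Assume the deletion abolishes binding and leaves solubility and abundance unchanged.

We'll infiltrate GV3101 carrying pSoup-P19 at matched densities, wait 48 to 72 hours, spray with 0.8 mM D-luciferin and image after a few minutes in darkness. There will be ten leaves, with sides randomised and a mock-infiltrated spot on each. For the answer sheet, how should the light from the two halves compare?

Overexpressed luciferase fragments can give some light through chance association or nonspecific sticking, which a mock spot does not measure. However, split firefly luciferase reassembles poorly unaided, and both halves contain the same fragments at the same abundance, so this background should be similar on each side. It is very unlikely to rival the signal from the tight cpSRP43–cpSRP54 interaction, which can occur in the cytosol without transit peptides.

The half with the intact pair should be clearly brighter. The deletion half should be faint or near background, and the mock spot essentially dark. Brightness will vary among leaves, so students should compare halves within each leaf and attribute the difference to chromodomain-dependent binding.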